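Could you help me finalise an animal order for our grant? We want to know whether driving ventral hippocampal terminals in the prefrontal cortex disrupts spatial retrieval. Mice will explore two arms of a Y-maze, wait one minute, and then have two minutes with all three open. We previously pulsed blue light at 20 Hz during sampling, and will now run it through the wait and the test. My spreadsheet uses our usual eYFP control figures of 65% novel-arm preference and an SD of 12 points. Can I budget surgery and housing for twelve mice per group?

Your 65% comes from sessions in which the laser was off during scoring. With light through the delay and test, even opsin-free mice can fall to chance, although the same light during sampling leaves their preference intact. You could then have no deficit to detect, so hold the order.

The flashes probably distract mice from brief, unrewarded exploration, and power too low to cause meaningful heating is no guarantee. The evidence is limited and the cause unconfirmed, so check on your own rig.

1. Replace 65% with a provisional 50–55%. This is a planning judgment. Preference is novel-arm time divided by time in both goal arms, making 50% chance.

2. Cover the connector and implant, and accustom the mice to flashes outside the maze. Neither precaution is a proven cure.

3. Fund a pilot first. Run tethered, opsin-free mice with no light, sampling light, and delay-plus-test light, using separate groups or counterbalanced sessions weeks apart. Release the main order only if the last condition is clearly above chance.

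4. Take the mean and SD from that condition. Calculate D = f × (control mean − 50), where f is the fraction of preference you expect to remove. You need about 16 × SD²/D² mice per group for 80% power at a two-sided 5% level. With your SD and complete abolition, that means 11 at a baseline of 65%, but 93 at 55%. At 50%, no number suffices.

5. Budget for a fallback. Novel-object recognition or rewarded T-maze alternation can address retrieval, although they measure somewhat different processes. Keeping the light in the sample phase would address encoding.

6. In the final analysis, test controls against 50% under each schedule before comparing groups. If every group is at chance, report a failed assay that leaves the retrieval question open.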